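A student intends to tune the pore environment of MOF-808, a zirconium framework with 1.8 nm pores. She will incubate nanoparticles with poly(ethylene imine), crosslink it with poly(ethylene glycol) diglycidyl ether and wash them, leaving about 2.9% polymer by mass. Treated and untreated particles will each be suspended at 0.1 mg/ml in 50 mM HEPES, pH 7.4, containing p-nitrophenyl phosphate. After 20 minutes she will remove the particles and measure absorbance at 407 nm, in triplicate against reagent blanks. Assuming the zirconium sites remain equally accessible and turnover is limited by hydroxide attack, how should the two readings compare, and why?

Let's put the polymer in the pore first. At pH 7.4, poly(ethylene imine) is partly protonated, and its fixed positive charges exclude protons and enrich hydroxide. With equally accessible zirconium and rate-limiting hydroxide attack, we expect faster hydrolysis.

Now, would equal amounts of product read equally in both tubes? Nitrophenol has a pKa near 7.1, so a bulk pH shift would change its colour. But we have only 2.9 μg/ml polymer, at most about 70 μM amine, against 50 mM HEPES. Once the particles are removed, both supernatants are read at effectively the same pH.

Could the cationic particles carry nitrophenolate away with them? They offer roughly a few tens of micromolar of added charge, for which the product must compete with about 20 mM HEPES anion, as well as substrate and phosphate. Any extra loss should be small and would slightly understate the enhancement.

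So we expect the treated particles to give the higher absorbance at 407 nm, provided the substrate isn't exhausted in both tubes by 20 minutes. Their more alkaline pores release p-nitrophenol faster while the bulk stays at pH 7.4. The size of the increase can't be predicted from polymer loading alone.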